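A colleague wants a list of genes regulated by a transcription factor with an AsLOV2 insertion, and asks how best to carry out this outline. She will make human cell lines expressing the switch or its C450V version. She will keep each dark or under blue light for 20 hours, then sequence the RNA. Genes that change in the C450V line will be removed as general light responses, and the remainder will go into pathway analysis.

Most people would start with that same filter, but it risks discarding real targets. In HEK293T-derived cells, Gal4-VP64 with a C450V AsLOV2 insertion responds about 20-fold to overnight light, as does the I532E/A536E version. Q513L does not. Since outcomes differ across labs, check your factor before sequencing. Measure a known target with Q513L, C450V and the parent, in darkness and after the full 20 hours. Build the filter only from a mutant that keeps that target at the parent's dark level in both conditions.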